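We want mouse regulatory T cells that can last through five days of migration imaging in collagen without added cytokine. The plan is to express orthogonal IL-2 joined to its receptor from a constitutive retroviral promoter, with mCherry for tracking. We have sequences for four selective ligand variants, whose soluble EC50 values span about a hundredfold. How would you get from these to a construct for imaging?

Your EC50 values describe ligands arriving from outside the cell, whereas yours will be made in one piece with its receptor. Such closeness favors binding, but says nothing about how long the receptor stays available to signal. One untested possibility is that a strong binder engages so early that the receptor is removed before it does much work.

If you picked the lowest EC50, you could fill the gel with red cells that are effectively deprived of cytokine, and blame their decline on collagen or illumination.

A variant that looks poor in solution can sustain these cells as a fusion while a potent one barely signals. That doesn't establish that the weakest always wins, so build all four. Give each several linkers of 15–26 residues, both glycine-serine and CD25-derived, because linker preference differs between ligands.

Screen in ordinary plates without cytokine, including fed and starved controls. Stain for phospho-STAT5 at 15–18 hours after transduction and around day three, but don't accept a construct on one positive stain. Take to the microscope the one whose mCherry-positive fraction rises most between days one and five of withdrawal, provided that Bcl-2 and dye dilution confirm survival and division.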